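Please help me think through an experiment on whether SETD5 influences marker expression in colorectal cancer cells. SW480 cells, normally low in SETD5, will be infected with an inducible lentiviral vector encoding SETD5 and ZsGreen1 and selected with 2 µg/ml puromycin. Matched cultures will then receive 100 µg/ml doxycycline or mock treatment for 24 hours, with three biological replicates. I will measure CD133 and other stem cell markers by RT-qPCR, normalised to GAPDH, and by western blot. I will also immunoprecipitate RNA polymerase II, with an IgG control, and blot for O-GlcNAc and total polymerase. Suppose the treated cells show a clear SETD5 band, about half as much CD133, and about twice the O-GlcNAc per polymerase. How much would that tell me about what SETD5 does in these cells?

Your comparison changes two things at once, SETD5 and doxycycline exposure, so the dose matters. At 100 µg/ml, roughly 200 µM, you are 100 to 1,000 times above usual induction concentrations. Doxycycline inhibits mitochondrial translation at a few µg/ml, and at your dose substantial metabolic stress and slowed growth are likely within 24 hours.

That could readily produce twofold changes in both readouts. Stem cell markers respond to mitochondrial inhibition, and O-GlcNAc responds to stress and glucose metabolism. A shift towards glycolysis could also raise GAPDH, making CD133 RNA look lower. The SETD5 band confirms induction and the IgG lane checks precipitation specificity, but neither identifies the cause. Transactivator activity and ZsGreen1 expression are smaller concerns that the right control would also cover.

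As written, the result would tell you very little about SETD5, because the drug alone could give the same pattern. Check whether you meant 100 ng/ml, then titrate over roughly 10 to 1,000 ng/ml and use the lowest effective dose. Run matched ZsGreen1-only cells with and without doxycycline, check viability, and add a second reference gene. If the changes appear only in the induced SETD5 line, you can attribute them to SETD5 overexpression, though not necessarily to a direct action.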